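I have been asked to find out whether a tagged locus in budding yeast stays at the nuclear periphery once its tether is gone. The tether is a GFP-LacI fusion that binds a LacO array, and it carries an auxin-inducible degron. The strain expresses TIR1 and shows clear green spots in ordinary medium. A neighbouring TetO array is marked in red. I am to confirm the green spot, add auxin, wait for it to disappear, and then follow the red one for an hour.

A degron on LacI makes me stop and think. In budding yeast, using the CLN2 degron to reduce the background of N-terminally tagged GFP-LacI leaves spots about 15-fold fainter than stable protein from a weak promoter gives at a similar background. If I wanted a lasting marker against a dark nucleus, I would use stable protein and the REV1 promoter.

Here, though, I am supposed to lose the green spot. It only has to show that the tether is bound at the start, which it already does, and the position measurements afterwards come from the red channel. A weak promoter would give me no way to remove the tether at a chosen moment.

So the usual depletion experiment will do. I'll take a starting image, split the culture, and give one half auxin and the other solvent alone. Imaging both on the same schedule will let me tell depletion from bleaching. Once the green signal has cleared, I'll score the red spot's distance from the nuclear edge. I'm using the strain as supplied.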